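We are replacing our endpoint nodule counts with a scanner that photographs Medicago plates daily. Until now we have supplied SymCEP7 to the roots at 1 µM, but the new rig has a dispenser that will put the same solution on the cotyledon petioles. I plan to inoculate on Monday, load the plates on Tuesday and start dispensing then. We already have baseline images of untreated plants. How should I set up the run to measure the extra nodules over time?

Each curve from your scanner will reflect peptide reaching the CRA2 receptor in the shoot vasculature while the root is briefly susceptible to rhizobia. The root endodermis holds back most of a root dose. Your dispenser bypasses that barrier, so expect 1 µM to give fewer and later nodules than water. On petioles, 10 pM to 10 nM promotes nodulation, and 100 nM has no detectable effect.

Load water and tenfold dilutions from 1 pM to 1 µM, with 10 nM as the positive control. Dispense from low to high to limit carryover. Use about 24 four-day-old seedlings per dose on sloped, nitrogen-free agar, with shoots clear of the surface. Deliver 10 µl and restore that volume daily for five days, checking for runoff.

Start by Monday's inoculation, since Tuesday is probably too late. Evidence on timing is thin, so add a Tuesday group if that schedule matters.

Image through day 14, compare each dose separately with water using two-sided tests, and repeat the run. A single fitted dose slope would conceal the reversal.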